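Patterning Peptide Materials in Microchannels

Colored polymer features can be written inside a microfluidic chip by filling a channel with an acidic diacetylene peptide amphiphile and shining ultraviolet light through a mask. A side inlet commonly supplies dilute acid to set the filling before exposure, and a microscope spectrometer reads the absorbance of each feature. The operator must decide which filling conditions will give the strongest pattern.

Choose the filling by how much polymer it forms. Acid removes charge and promotes gelation, but it can weaken the reaction, probably by shifting monomers out of the orientation they need. A freely flowing solution may already contain reactive fibers. Begin at pH 7 without added salt, expose matching channels at pH 5, 7 and 9 equally, and integrate each spectrum from 400 to 700 nm. Refine around the highest value, since the evidence for a neutral optimum is narrow. If the features must stay put, set a PEG matrix at that pH before exposure.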